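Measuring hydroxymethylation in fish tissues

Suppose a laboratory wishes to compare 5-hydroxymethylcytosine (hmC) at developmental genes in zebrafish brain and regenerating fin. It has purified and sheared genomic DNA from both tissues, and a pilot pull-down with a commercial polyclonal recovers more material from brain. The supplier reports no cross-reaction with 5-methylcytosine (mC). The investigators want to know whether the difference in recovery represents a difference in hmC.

Denature the DNA for this comparison, and interpret double-stranded pull-downs only after testing how the opposite strand affects the antibody. A CpG contains one cytosine on each strand, so hmC may face C, mC or another hmC. An antibody can bind the last two arrangements well and scarcely bind the first, even when concentrated. A tissue rich in hmC/C would then appear poor in hmC. The supplier's test misses this because mC can help the antibody recognize hmC without being a good target alone.

To test the reagent, make five duplexes that differ only at a single CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Anneal each with the unlabelled strand in excess, since leftover labelled strand could bind and pass for duplex. Include single-stranded hmC DNA as a positive control, because some antibodies bind single strands yet fail on duplexes.

Mix about 0.75 nM probe with a few micromolar nonspecific competitor duplex and antibody at 1:100 and 1:200. Leave the reactions overnight at 4°C and resolve them on a cold native gel. Extend the titration, calculating the fraction bound as shifted/(shifted + free).

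The decisive comparison is between hmC/mC and hmC/C, which contain one hmC apiece. If they differ while mC/mC remains essentially unbound, recognition depends on the partner strand, and native recovery cannot be read as hmC content. Nor does it identify one arrangement, since hmC/hmC may also be captured.

For the tissue survey, heat the fragments at 95°C for ten minutes, cool them rapidly on ice, and immunoprecipitate alongside an IgG control. Compare recovery relative to input at each gene. Fully separated strands are free of the partner effect, although they no longer reveal how the marks were paired.

This preference has been described for a single polyclonal on short synthetic DNA, and its mechanism is unknown. Measure its size with your own lot and a relevant sequence context.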